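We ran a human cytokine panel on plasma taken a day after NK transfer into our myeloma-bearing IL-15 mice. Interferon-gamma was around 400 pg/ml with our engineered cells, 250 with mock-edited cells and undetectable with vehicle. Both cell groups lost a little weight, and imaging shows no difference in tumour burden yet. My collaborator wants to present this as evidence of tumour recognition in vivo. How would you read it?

I'd read it as evidence that the transferred cells are active in vivo, but it doesn't yet show tumour recognition. Activated NK cells can release interferon-gamma in an IL-15 host without any tumour, and your vehicle group has no human NK cells to make it. The 1.6-fold difference, if it holds across mice, could reflect higher baseline activity, better cell survival or true recognition.

To separate those, I would do the following:

1. Give both products to tumour-free and tumour-bearing IL-15 mice, about five per group, and sample at 6, 24 and 72 hours. This is the key experiment, because recognition predicts that the engineered cells' advantage grows when tumour is present.
2. Count NK cells in blood and marrow, since more cells alone could explain more cytokine.
3. Culture both products overnight alone and with myeloma cells, then measure interferon-gamma and CD107a. This is the quickest check. If you added a targeting receptor, include antigen-negative myeloma, as NK cells also recognise tumours naturally.

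If the cells came straight from feeders and cytokines, washing and resting both products without cytokines for two days may reduce background interferon-gamma and weight loss by letting activation subside. This doesn't always work and its effect on marrow homing is unclear, so check both against unrested cells.

Unchanged imaging this early doesn't count against efficacy, so continue for two to three weeks. Mild weight loss in both groups fits general cytokine effects and warrants daily weighing.

Meanwhile, your collaborator could show the individual values and say, "Plasma human interferon-gamma was higher with engineered than mock-edited cells at 24 hours; tumour dependence remains to be tested."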